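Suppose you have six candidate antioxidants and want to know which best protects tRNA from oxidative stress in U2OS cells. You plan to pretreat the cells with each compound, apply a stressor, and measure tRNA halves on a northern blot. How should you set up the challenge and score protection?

Most people would reach for hydrogen peroxide or arsenite. But consider how the score arises. If the halves signal is V with vehicle, S with stressor, and C with stressor plus candidate, then protection = (S − C)/(S − V).

The denominator requires cleavage, yet 1 mM peroxide for 2 hours gives few or no halves in U2OS cells. The numerator requires cleavage that an antioxidant can prevent, yet halves induced by 500 µM arsenite persist with 5 mM N-acetylcysteine (NAC), which would therefore score zero. Menadione, at 100 µM for 2 hours, meets both requirements: it yields more halves than arsenite, and NAC abolishes them.

Labs disagree on this pattern, so first blot vehicle and all three stressors, with and without NAC, for 5′ tRNA-Gly-GCC halves, and record viability. Because NAC might simply react with menadione, require that a non-thiol antioxidant also block cleavage before attributing it to oxidation. Avoid ascorbate, which generates peroxide with menadione.

If the pattern holds in viable cells, rank your six candidates against menadione.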